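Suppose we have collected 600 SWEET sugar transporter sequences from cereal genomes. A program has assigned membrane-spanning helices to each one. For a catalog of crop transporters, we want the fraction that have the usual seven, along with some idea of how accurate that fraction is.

Let subfamily k make up fraction f(k) of the sequences and be miscounted with probability e(k). Then accuracy = 1 − Σ f(k)e(k). Nonredundant benchmarks keep every f small. Here, one consistently miscounted subfamily with f = 0.5 caps accuracy at half, regardless of benchmark score, profiles or fold familiarity.

Therefore, estimate each e(k) for several predictors using well-characterized members, and prefer curated counts or an accuracy-weighted consensus constrained by experimental topology. Evidence is mixed and limited to G protein-coupled receptors, so let your own estimates decide whether cereals are affected.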